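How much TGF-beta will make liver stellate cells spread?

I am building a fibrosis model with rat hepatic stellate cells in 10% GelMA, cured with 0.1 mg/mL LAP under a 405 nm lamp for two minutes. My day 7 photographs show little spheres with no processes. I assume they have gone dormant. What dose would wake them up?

Best answer: Do a live/dead stain before adding anything, because TGF-beta cannot wake dead cells. Even mild LAP and light together can kill pancreatic stellate cells, probably through radicals, and yours may be similarly fragile.

Next time, give the flask 5 mM N-acetylcysteine, from a neutralized stock, for two hours at 37 °C. Rinse three times with PBS, harvest, embed and cure promptly. Rinsing matters because antioxidant in the mixture can hinder setting. Protection is partial and unproven for liver cells, so compare survival and branching with untreated controls after a week.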